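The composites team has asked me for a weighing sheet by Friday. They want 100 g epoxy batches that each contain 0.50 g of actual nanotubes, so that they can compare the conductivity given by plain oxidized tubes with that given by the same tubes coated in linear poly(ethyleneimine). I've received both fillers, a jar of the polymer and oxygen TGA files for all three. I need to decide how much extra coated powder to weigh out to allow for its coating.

A TGA trace records everything that leaves the pan, whichever component it came from. With a polyamine on their surface, oxidized tubes appear to burn in the polymer's temperature range, although they survive it alone. My separate reference runs miss that interaction. I could credit the powder with two or three times its real coating, weigh out too much, and let the team mistake extra nanotubes for a benefit of coating.

So the sheet has to wait for CHN results. I'll wash free polymer and nitrogen-bearing solvent out of the coated filler, dry all three materials and request replicates. Once I see a nitrogen gain comfortably above the scatter, I can calculate the polymer fraction as p = (N_coated − N_plain)/(N_PEI − N_plain), assuming adsorption hasn't changed the polymer's composition. Each batch then needs 0.50/(1 − p) grams of that washed filler.

The early burning hasn't been directly established, so I'll check whether our trace loses much more than p plus the plain tubes' share. If the analysis misses Friday, I'll mark the coated filler's weight as undetermined.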